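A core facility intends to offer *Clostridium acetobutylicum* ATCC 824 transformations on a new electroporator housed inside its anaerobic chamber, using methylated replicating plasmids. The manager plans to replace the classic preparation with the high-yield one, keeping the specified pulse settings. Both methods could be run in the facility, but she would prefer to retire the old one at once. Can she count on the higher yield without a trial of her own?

**1. Can she skip the trial?**
No. The gain can be about 3,000-fold over late harvest, one wash and short recovery, but labs differ in what they obtain.

**2. What should she test?**
She should harvest at OD600 0.2–0.25, wash twice, add 10% DMSO and recover for at least four hours. All four belong in the test, as no single change is known to suffice.

**3. How does she decide?**
She should run both methods with one plasmid stock and compare colonies ÷ (µg of DNA × fraction plated). She should retire the old method once the new one clearly wins in two batches.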